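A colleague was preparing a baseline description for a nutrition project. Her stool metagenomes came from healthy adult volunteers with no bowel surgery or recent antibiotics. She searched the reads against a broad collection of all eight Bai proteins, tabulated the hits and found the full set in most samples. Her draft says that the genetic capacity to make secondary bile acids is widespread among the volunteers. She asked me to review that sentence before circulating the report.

Keep the sentence and circulate the report. Most healthy adults carry bacteria capable of bile acid 7α-dehydroxylation, so widespread detection is the expected result.

Near-universal positivity deserves suspicion in disturbed communities, such as those of short bowel patients, where true carriers may have disappeared. In that setting, baiA, baiB, baiCD, baiF and baiH can all remain detectable despite almost no secondary bile acids, probably because other bacteria carry members of the same enzyme families. A tally then overcalls capacity, and the decision should rest on baiE, with baiG or baiI as support.

These volunteers have intact bowels and no recent antibiotic exposure, so there is no reason to expect widespread loss of carriers. Their samples also generally contain the whole gene set. The ordinary reading holds, and no reanalysis is needed.

The report should list the references and alignment thresholds as usual. Any missing genes should be described as undetected, since short ones such as baiE and baiI are easily missed when carriers are scarce.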